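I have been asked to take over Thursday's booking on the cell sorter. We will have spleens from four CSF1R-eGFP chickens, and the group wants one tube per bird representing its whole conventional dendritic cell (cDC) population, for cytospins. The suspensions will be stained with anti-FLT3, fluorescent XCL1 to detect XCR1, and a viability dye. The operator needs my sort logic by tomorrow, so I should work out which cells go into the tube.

If I require green fluorescence, roughly a fifth of the cDCs will go to waste. Those cells carry as much surface CSF1R as the others, yet show little or no eGFP. So I will display all live singlets as FLT3 against XCL1 binding and collect the FLT3-high XCR1-positive cluster. I must also ask the operator not to threshold on green. I can record eGFP to describe what I collected, and I should see a negative or low minority. Its size is only loosely established, so I will measure it for each spleen.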